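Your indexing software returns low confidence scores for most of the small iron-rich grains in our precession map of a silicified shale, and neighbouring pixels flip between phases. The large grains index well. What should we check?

Most likely the small grains are thinner than the foil, so their patterns include overlapping quartz. Check these in order.

1. Inspect raw patterns from the flipping pixels. If quartz spots dominate, mask or subtract them and reindex, though double diffraction spots will remain, or map a thinner area.
2. If patterns are faint, average across each grain and retune background subtraction and spot detection.
3. See which phases alternate. Magnetite and maghemite are barely distinguishable, so group them, and use EDS to narrow the library.
4. Refine camera length and pattern centre on quartz in the same map.

If quartz still interferes, finish any texture and valence work, illuminate at 200 to 300 kV until its spots vanish, and remap. Quartz usually amorphizes before greenalite or siderite, but first check that an expendable grain's own spots survive unchanged.

Low confidence often just means that two templates fit equally well, so compare the best matches by eye. Confirm important grains with nanobeam patterns along two zone axes.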